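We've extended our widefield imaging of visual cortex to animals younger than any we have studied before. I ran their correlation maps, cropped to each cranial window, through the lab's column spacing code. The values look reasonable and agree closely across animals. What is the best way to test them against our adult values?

Ordinarily you would compare group means, but wavelet fits return spacings even without columns, apparently by fitting the cropped region's edges. Similar windows then yield similar numbers.

Fill each animal's region with a constant correlation and rerun the identical fit. If your code subtracts the mean, use a smooth, nonperiodic decay with matched noise. Within each age, test real against null values, paired by animal. Compare ages only if both depart from their nulls and show repeating patches. Otherwise, report that spacing could not be established in the failing group.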